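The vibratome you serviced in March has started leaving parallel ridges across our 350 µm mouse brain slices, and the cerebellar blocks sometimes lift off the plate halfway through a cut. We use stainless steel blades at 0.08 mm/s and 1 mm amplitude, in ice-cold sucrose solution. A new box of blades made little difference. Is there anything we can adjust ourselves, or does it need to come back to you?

You can probably fix this yourselves. Since the blocks are also lifting, my first suspect is a loose mounting, which lets the tissue move with the blade. The next is vertical blade vibration, which a new box of blades wouldn't cure. Your speed and amplitude are reasonable, so leave them for now.

Scrape the plate clean, dry it completely, and use a thin film of fresh cyanoacrylate. Give the block a broad, flat base, keep it under about 5 mm tall, and wick off the sucrose solution before gluing. Allow 10 to 20 seconds before flooding. Peel away any loose meninges, which catch on the blade and pull the cerebellum up, and glue a 4% agar support behind it. If it still moves, embed it in 2% low-melting agarose cooled to about 35 °C.

Next, remove the blade and clean the holder, since dried sucrose or glue can stop it seating flat. Check that the clamp, plate and tray are tight, and that the clearance angle matches the manual, as too shallow an angle drags the blade over the block. If your model has a vertical vibration gauge, adjust to below 1 µm, as close to zero as you can, and repeat with every new blade.

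To separate the causes, cut a firmly glued block of 4% agar at your usual settings. Smooth slices point to the tissue mounting, while ridges point to the blade or machine. Ridges parallel to the blade edge indicate chatter, whereas lines along the direction of travel suggest a nick or dried glue on the edge.

It should come back to us if the agar still shows ridges after all this, the vibration won't adjust out, or you notice play in the head or a new rattle. In that case, stop using it and send us the model, serial number, vibration reading and a photo of the ridges, so we can check them against the March service.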